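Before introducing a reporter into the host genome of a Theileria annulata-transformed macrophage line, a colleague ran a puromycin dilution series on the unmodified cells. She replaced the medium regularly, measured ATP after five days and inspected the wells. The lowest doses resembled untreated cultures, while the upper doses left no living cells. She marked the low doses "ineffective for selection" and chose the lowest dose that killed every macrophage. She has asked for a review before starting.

Most people would first read the selection dose straight from the kill curve, and that is correct here.

A reviewer might hesitate at the word "ineffective" beside a healthy Theileria culture. In a search for antiparasitic drugs, that hesitation would be justified. Some compounds shrink the parasite population about as well as buparvaquone does and still leave host proliferation intact for days, so a negative verdict needs a direct count of parasite nuclei in each cell.

Her purpose, though, is to eliminate macrophages that lack the resistance gene. A dose that leaves them alive has failed at that job, whatever has happened to their schizonts. Host survival is exactly the quantity she needs, and her label claims nothing further.

The remaining checks are routine. She should subtract the medium background, confirm that the untreated wells stayed healthy, and verify that the chosen dose left no survivors in any replicate. She can then begin selection at the same cell density, keeping an unmodified culture under puromycin alongside to show when killing is complete.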